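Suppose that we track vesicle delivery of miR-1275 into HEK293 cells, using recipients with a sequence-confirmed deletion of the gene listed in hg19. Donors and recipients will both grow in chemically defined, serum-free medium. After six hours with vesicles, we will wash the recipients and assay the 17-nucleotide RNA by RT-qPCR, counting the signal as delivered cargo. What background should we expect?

Most people would ask about microRNAs carried in with serum, but your medium contains none. I would look at how you know that the recipients can't make their own. Short sequences get assigned to whichever matching site an assembly happens to include, and a source in an unassembled region escapes both annotation and editing.

For miR-1275, the listed gene is on chromosome 6, while another match lies in transcribed ribosomal repeats that hg19 largely omits. Any mature RNA from those repeats would be scored as cargo, exaggerating delivery.

So I can't promise a zero background, nor calculate one from repeat number, since many copies are silent and transcription doesn't guarantee maturation. Reports conflict, and in at least one cell line the chromosome 6 deletion can remove the signal altogether. List the possible sources by searching a complete assembly with the mature sequence. Before preparing vesicles, measure mature miR-1275 in untreated recipients, parental cells and a synthetic pool without the target. If the recipients match that blank, go ahead. If they exceed it, count only the increase over untreated recipients, and confirm delivery with labelled donor RNA.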